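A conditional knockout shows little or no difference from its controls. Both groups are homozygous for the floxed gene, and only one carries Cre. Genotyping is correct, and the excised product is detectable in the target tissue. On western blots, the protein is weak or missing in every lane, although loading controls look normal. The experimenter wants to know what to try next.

Changing antibodies is the usual response, but it cannot help if the insertion has already silenced the controls. Atf4 MGI:4360510, for example, is reported to be null without Cre through disruption of its first splice donor.

Run stimulated wild-type littermates beside stimulated Cre-negative homozygotes, and sequence the insertion junctions, including those near noncoding exons. If wild types are also blank, troubleshoot induction and detection. If only wild types show protein, treat the allele as null and replace it for tissue-specific work. Reduced expression indicates a hypomorph, which requires wild-type controls throughout.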